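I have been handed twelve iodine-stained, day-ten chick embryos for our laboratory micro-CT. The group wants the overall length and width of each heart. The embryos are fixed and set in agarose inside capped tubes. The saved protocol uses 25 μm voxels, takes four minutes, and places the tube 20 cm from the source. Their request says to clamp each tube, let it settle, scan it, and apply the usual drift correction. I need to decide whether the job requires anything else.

When would I distrust that routine? I would worry if I had to resolve layers one cell thick at submicron resolution. The specimen then typically sits close to the source for a long time, and radiant heat can blur and deform thin membranes. Waiting beforehand does not stop that heating, and realigning projections cannot reverse a change of shape. For such a job, I would embed the tissue in cocoa butter and wrap the tube in reflective Mylar.

These tubes, however, will spend four minutes at 20 cm from the source. That gives them no meaningful heat load, and I am measuring organs several millimeters across. I have no reason to remount or wrap them.

I will follow the request as written. I will let the tubes reach cabinet temperature, clamp each one firmly, and check that the heart stays in view throughout the rotation. Then I will scan, correct any drift, and measure along the same anatomical axes in every embryo. I will label the results as dimensions of fixed, stained hearts, since preparation can shrink tissue.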